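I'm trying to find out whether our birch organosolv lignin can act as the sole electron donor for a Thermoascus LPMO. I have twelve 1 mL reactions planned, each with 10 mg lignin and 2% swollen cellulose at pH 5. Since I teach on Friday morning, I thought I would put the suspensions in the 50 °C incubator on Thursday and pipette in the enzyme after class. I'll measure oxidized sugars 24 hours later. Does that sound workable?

Mix the dry lignin, cellulose, buffer and enzyme together after Friday's class, moving equally quickly through every tube. Use Thursday only for weighing. Although soluble phenolics seem to shuttle the electrons, a warm day's head start can leave you with less oxidized sugar, even without discarding anything. Soaking and washing the lignin leaves hardly any activity.

The evidence is modest and varies among laboratories, so verify it before adopting Thursday setup. Run both schedules in replicate for 24 hours after enzyme addition, and accept Thursday's only if its blank-corrected oxidized peak area roughly matches or exceeds Friday's.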